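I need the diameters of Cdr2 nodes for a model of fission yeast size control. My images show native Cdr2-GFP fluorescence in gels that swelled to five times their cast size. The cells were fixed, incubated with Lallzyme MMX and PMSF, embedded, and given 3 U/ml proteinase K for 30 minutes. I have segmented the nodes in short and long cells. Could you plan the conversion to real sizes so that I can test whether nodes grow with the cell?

Dividing by five could make the nodes look too small, and variation in expansion could pass for a biological difference. At your low proteinase K dose, loosening the cell interior apparently depends partly on protease present in Lallzyme. With PMSF there, cells may reach only about half the expected width, deform, or fail to expand.

First compare cell widths and nuclear diameters with those of unexpanded cells. This check matters because the inhibitor effect rests on qualitative work from a single laboratory.

Unless both are consistently about fivefold larger, remake the samples with uninhibited Lallzyme, since rescaling cannot undo distortion. Look after the GFP by keeping detergent away until the proteinase K step and adding 0.05% fresh glutathione to the gel mixture. Use a casein assay to confirm that you are delivering 3 U/ml, then titrate to the lowest dose that gives uniform cells.

Once cells and nuclei agree, divide the node diameters by their shared expansion factor, allowing for optical blur. You can then test diameter against cell length.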